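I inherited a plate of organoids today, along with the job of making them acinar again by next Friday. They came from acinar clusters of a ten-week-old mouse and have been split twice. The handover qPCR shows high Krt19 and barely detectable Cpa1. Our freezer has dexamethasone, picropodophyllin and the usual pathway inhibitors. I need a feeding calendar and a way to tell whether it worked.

The natural first move is to leave dexamethasone in until harvest and perhaps finish with picropodophyllin. That would cost me enzyme expression, since both help cells begin redifferentiating but impede them after day 4. I could easily miss the loss, because Krt19 and Mki67 drop even with continuous dosing.

My calendar therefore puts 10 µM dexamethasone plus 0.2 µM picropodophyllin in the first two feeds, on days 0 and 2. On days 4 and 6, I will aspirate all the medium and add plain base. Topping up would leave drug behind.

For that base, I need Advanced DMEM/F12, B-27, HEPES, GlutaMAX, N-acetylcysteine and nicotinamide (1 mM each), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). EGF stays out.

I will count it a success if Amylase and Cpa1 rise strongly between day 4 and the day 8 harvest, though I expect only partial recovery. The size of the benefit is uncertain, so I will keep base-only and continuously dosed wells alongside.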